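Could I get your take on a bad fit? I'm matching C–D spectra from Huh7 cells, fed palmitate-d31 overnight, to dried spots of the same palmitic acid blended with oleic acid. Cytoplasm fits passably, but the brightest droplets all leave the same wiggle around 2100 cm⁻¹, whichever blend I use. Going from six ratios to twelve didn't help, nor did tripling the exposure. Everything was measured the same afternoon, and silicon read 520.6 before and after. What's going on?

Your standards are the likeliest problem. Palmitate-loaded droplets can have an ordered C–D band that palmitic/oleic blends miss whatever the ratio, probably because the acids mix incompletely. Cytoplasm is usually more fluid, so it fits better. Your checks already argue against drift and low signal.

Overlay a normalized droplet average on its best fit, then work through these:

- If it is narrower or at lower wavenumber, as I expect, switch to phospholipids. Mix DOPC with DPPC-d62 in chloroform at ratios of 0 to 8 in steps of 0.5, dry on calcium fluoride, and check that each spot is uniform. At room temperature, these droplets should resemble almost pure DPPC-d62 despite being mostly triglyceride, but confirm that for Huh7.
- If it peaks below even pure DPPC-d62, report it as out of range. Solid deuterated tripalmitin might fit, but keep its cooling history consistent because it has several crystal forms.
- If it is broader, try the same series, methyl palmitate-d31 at about 5 to 10% in triolein, or your labeled acid melted at 70 °C for a rough test today.
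- If the top is flattened, check the raw counts for saturation and shorten the exposure. This is unlikely unless tripling it worsened the wiggle.

Refit with the interpolated series and a local linear baseline, measuring the final standards at the same temperature as the cells. If the residual persists, report C–D bandwidth per droplet, which needs no standards. I wouldn't interpret ratios from either series as composition, even in the cytoplasm.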